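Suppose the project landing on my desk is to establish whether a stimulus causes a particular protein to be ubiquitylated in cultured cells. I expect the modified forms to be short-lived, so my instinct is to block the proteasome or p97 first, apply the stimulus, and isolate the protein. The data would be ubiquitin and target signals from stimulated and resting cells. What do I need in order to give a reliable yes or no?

A rushed "no" could miss a real modification, because the inhibitor itself can blunt the response. This happens to DDB2 in UV-irradiated human cells after an hour of MG132 or NMS-873. If every dish of mine contained inhibitor, I couldn't distinguish an unresponsive protein from a suppressed response.

Different labs get different results with these drugs, and the effect isn't established for other stimuli, ligases or schedules. My most useful addition is therefore a pair of vehicle dishes, one resting and one stimulated, processed beside the matching inhibitor pair.

I'll lyse under denaturing conditions so that ubiquitin on binding partners doesn't count toward my target. Then I'll correct each ubiquitin reading by dividing it by the target recovered, and express everything as a multiple of resting vehicle. What matters is the rise on stimulation within each pair, since a drug could darken both lanes while shrinking that rise.

Should the inhibitor preserve or enlarge the rise, I'll keep it under those conditions. Should it reduce the rise, I'll get my answer from cells that were never pretreated.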